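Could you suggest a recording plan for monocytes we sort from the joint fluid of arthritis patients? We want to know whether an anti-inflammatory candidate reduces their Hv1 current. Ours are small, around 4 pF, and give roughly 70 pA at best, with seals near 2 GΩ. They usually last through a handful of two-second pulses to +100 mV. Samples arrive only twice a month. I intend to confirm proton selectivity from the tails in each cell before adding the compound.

Drop that entry requirement. Leak pulls such faint tails toward an apparent reversal of zero, and you would waste valid cells. Establish identity through pH-dependent gating and a reference inhibitor.

1. Use well-buffered solutions of impermeant ions, with pipette pH 6.2 and bath pH 7.4.
2. From −80 mV, deliver two-second ramps spanning −60 to +150 mV, 10–15 seconds apart.
3. Fit each sweep's linear, subthreshold portion, −60 to −30 mV, and subtract the extrapolated line. Your seal alone passes about 70 pA at +145 mV, where you should average two or three corrected readings.
4. Perfuse pH 6.4, 6.2 and 5.7, then return. Keep stable cells whose current stands clear of subtraction error, falls with acidification and recovers.
5. Report the fraction remaining at the drug plateau alongside time-matched vehicle.
6. Finish with 200 µM ClGBI, expecting about three quarters of the current to disappear.

These settings derive from one mouse tumor model, so set acceptance limits from your own pilot noise. Ramps cannot by themselves distinguish block from shifted gating.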